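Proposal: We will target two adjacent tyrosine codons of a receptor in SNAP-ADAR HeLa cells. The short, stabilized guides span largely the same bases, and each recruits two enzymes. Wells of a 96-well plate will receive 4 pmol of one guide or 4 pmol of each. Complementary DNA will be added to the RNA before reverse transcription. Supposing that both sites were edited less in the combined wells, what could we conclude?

Review: Carried-over guide might ordinarily be blamed for distorting the readout, but your complementary DNA is there to sequester it.

The difficulty is that the combined treatment introduces two kinds of sharing, of a location and of a supply. Agents that pass quickly through a location, leaving a durable result, may hardly obstruct each other there, yet can still exhaust a common supply.

Your guides probably make only passing contact with the transcript, whereas they bind the editor covalently. Guides that recruit two enzymes can use up free editor at around 5 pmol per well, depending on expression, and your combined wells get 8 pmol. Blaming the shared bases could therefore send you into a redesign when the dose was at fault.

You could not conclude that the guides compete for their site. Overlapping guides can work well in one mix, although the evidence is narrow, so keep co-transfection as your starting method. Try 2 pmol of each, confirming that each works at that dose, and bring the single-guide wells to the same total with a non-overlapping, enzyme-recruiting guide. A loss with any partner points to enzyme or delivery, and calls for titration. Only a loss unique to the overlapping pair would justify staggering or redesign.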